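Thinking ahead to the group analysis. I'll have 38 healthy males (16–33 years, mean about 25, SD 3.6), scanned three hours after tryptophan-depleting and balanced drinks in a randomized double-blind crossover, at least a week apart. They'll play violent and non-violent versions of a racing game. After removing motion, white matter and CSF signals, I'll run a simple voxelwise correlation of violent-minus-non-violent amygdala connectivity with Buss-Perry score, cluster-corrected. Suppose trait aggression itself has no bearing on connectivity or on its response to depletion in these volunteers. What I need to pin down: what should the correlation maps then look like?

If I imagine ending up with a convincing but false cluster, I look first for something that travels with Buss-Perry score, because the crossover randomizes drinks and cannot randomize traits. Age is a candidate, since both aggression and amygdala-prefrontal coupling change with maturation. But most of these men are in their twenties, and the within-person contrast removes stable connectivity differences. Even rough correlations of 0.3 between age and each measure would induce only about 0.09, whereas 38 subjects need about 0.51 to reach two-sided p < 0.001.

Residual motion could also survive the nuisance regression. However, it would have to differ between game versions and track both aggression and connectivity at around 0.7 to produce that correlation alone, which I find unlikely.

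So I expect essentially empty corrected maps after either drink, and for the difference between drinks. Unthresholded maps will show smooth positive and negative patches centred near zero, with a standard deviation in r of about 0.16 and occasional peaks around 0.5. With valid cluster correction, such as permutation, each map has about a 5% chance of showing any false cluster. Average effects of violence or depletion could still be present.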